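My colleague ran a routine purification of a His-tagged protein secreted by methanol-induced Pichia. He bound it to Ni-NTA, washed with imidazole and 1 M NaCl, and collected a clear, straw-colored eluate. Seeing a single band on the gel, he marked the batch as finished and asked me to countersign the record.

The color suggests a Pichia pigment that clings to protein through salt and imidazole washes and escapes notice on gels. Repeat a small portion, washing the bound protein with **20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 of detergent-free buffer**, before eluting. Triton X-100 is an ineffective substitute. Aim for a colorless eluate with nothing detectable at 350–500 nm. LDAO can clean nanobodies without noticeable loss, but other proteins are untested, so compare recovery and activity with an untreated portion.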